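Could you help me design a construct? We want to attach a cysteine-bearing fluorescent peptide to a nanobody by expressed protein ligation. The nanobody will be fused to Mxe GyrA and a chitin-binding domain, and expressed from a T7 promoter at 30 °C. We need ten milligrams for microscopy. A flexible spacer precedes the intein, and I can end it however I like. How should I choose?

Whatever you choose must do two opposing jobs, holding during production and letting go afterward. When a connection is optimized only for letting go, it tends to fail during the holding. Since the fractions surviving each stage multiply, excellent release cannot make up for an earlier loss.

For you, the temptation will be the published cleavage tables, which favor Lys, Arg and Gln. At 25–37 °C, those endings can lose 40–50% of the fusion to hydrolysis inside the cell. The freed nanobody has no thioester and cannot accept your peptide, and you might blame the shortfall on weak expression.

I would end the spacer in Gly. Although it is reputed to thiolyze poorly, it can lose under about 10% in the cell and give good yields with enough thiol. Experience differs between labs, so prepare a second junction as a backup and test yours first.

Express a small culture at 25 °C for about six hours. On a thiol-free gel, divide the fusion and free intein band intensities by their masses to estimate the fraction already cleaved. Bind to chitin without thiols, then add 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Look for uncleaved fusion on the beads, confirm the extra 124 Da of the thioester, and try the labeling as near 1 mM as solubility permits.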